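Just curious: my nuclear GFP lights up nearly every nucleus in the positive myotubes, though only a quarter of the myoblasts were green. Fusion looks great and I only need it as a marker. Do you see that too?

That's just what you'd expect. A myotube's nuclei share one cytoplasm, so GFP made from one transfected nucleus's mRNA gets imported into its neighbors too. Small nuclear GFPs also leak out and are reimported, which helps them spread. With a quarter of the myoblasts green, a tube formed from ten cells has about a 94% chance of including at least one, assuming they fuse equally well.

It's fine as a marker, so carry on. Just remember that green nuclei identify a positive myotube, and counting them after fusion would overestimate your transfection efficiency.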